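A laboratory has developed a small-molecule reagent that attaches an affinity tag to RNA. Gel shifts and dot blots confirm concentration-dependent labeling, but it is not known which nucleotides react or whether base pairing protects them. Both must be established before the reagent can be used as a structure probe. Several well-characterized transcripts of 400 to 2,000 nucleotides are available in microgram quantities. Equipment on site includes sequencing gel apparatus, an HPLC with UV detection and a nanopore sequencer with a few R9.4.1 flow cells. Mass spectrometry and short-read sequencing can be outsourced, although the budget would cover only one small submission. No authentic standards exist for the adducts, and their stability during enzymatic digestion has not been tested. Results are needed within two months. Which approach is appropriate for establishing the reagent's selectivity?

Primer extension on sequencing gels is the best primary approach. It addresses both questions at nucleotide resolution, needs no adduct standards or digestion, and fits comfortably within two months.

- Choose two or three transcripts with well-established structures. Treat 1 to 2 pmol per reaction, both folded with magnesium and denatured, at three reagent concentrations. Aim for about one adduct per 200 to 300 nucleotides, leaving plenty of full-length product.

- Extend end-labeled primers with a reverse transcriptase such as SuperScript III, alongside dideoxy ladders. Each primer covers about 100 to 150 nucleotides, and stops normally fall one nucleotide before the adduct. Include vehicle controls for natural stops and DMS or a SHAPE reagent as a benchmark.

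- Quantify several hundred positions in triplicate. Background-subtracted reactivity in denatured RNA gives nucleotide preference, while comparing known paired and unpaired positions in folded RNA tests protection. Reaction at all four nucleotides suggests ribose or backbone chemistry.

Check treated RNA on a denaturing gel, since cleavage also produces stops. Remove excess reagent before extension.

The main limitation is that some adducts do not stop reverse transcriptase. As an independent check, react the reagent with each nucleoside monophosphate, or short oligonucleotides of defined composition, and look for new peaks and loss of starting material by HPLC. Comparing one oligonucleotide alone and annealed to its complement, using the existing dot blot, tests protection directly. Reserve the outsourced submission for mass spectrometry of the HPLC products, which confirms adduct masses without digestion, and book it early.

Allow two weeks for titration and HPLC, four for mapping, and two for repeats. If labeling is strong but stops are absent, spend the submission on mutational profiling by short-read sequencing instead, accepting that some adducts are silent there too. Nanopore is a poor first choice because its signal spans about five nucleotides, obscuring which one reacted, and a bulky tag may stall the motor or cause labeled reads to be lost. If you try it, avoid inferring selectivity from pooled mismatches. With R9.4.1 and Guppy, these can rise most at U, already the most error-prone base, even when the tag is on C. Instead, subtract the vehicle control's mismatch rate at each position and see which base is overrepresented in the most affected 5% of sites. This may need heavy labeling and only suggests the reacting base, so confirm it by HPLC.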